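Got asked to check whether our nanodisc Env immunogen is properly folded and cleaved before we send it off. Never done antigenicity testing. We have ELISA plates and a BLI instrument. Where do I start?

Start with a small antibody panel on BLI for folding, and a gel for cleavage. Use PGT145 for closed trimer, PGT151 for cleaved trimer, 2G12 or PGT121 for overall Env, VRC01 for CD4-binding-site access, and F105 and 17b for open or misfolded material. Check that your construct carries these epitopes, and include a known good trimer, empty nanodiscs and an irrelevant IgG.

Load antibodies at 5 to 10 µg/mL onto anti-human Fc sensors, take a baseline, then dip into 50 to 100 nM Env for five minutes and buffer for five more. Use PBS with 0.1% BSA. Leave out Tween, which disrupts nanodiscs and is in most kinetics buffers.

Subtract the reference and compare responses relative to 2G12 or PGT121. Good material binds PGT145 and PGT151 strongly, with little F105 or 17b. Glycans can shield the VRC01 site on cleaved cell-surface Env and may do so in nanodiscs, so judge folding from the rest of the panel if VRC01 alone is weak. Don't report affinities, because avidity inflates them.

Run about 2 µg on SDS-PAGE with and without DTT. Reduced, cleaved Env gives gp120 and gp41 with little precursor, and a blot helps distinguish gp41 from scaffold protein. Designs with a linker replacing the furin site should remain one chain.

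If material is scarce, use detergent-free ELISA, capturing with lectin or a tag because direct coating distorts trimers. Add size exclusion to check aggregation, agree pass criteria with the recipient, and test a thawed aliquot if you're shipping frozen.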